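Cell sorting is meant to isolate the larval zebrafish heart's outer layer from its muscle. Cells showing a muscle marker are therefore discarded. However, some true outer cells on the ventricle show it weakly, for unknown reasons, so that region becomes underrepresented.

Similarly, biochemists may accept two proteins as partners only if capturing either brings down the other. Real partners often succeed in just one direction, possibly because a capture tag is buried. Each rule mistakes the typical member for the whole class.

**Exercise**

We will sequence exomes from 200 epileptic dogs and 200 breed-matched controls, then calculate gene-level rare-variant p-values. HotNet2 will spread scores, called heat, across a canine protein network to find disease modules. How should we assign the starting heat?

**Solution**

Assigning heat is an admission test, and tests modelled on obvious positives exclude faint ones. Causal genes with few carriers correspond to the dimly marked cells and one-way partners. Demanding significance would probably shrink their pathway to a few stars.

In human-like data, HotNet2 merely filters a shortlist and may not run below 20 genes. Local false discovery rate (FDR) inflections give unstable cutoffs, while lists of 50 or 100 can yield mostly false findings. Transfer to dogs is uncertain, so check recovery of simulated modules in your network. Start by giving −log p heat to network genes with FDR < 0.5, or to the top 20 if fewer pass, and zero to all others.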